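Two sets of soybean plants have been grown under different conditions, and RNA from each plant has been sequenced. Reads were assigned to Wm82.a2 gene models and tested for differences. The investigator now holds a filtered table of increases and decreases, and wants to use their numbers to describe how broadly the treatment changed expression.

A quick tally could mistake one rRNA difference for dozens of regulated genes. If rRNA forms fraction f of a library, its amount relative to everything else is f/(1−f). Each ribosomal DNA segment annotated as a Wm82.a2 gene therefore has an mRNA-normalized count near k × f/(1−f), with its own constant k. Between groups, k cancels, so all share one fold change and can pass filters together. Find them by rRNA similarity, starting around 90% identity over 100 bases, and tally each direction with and without them before interpreting anything.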